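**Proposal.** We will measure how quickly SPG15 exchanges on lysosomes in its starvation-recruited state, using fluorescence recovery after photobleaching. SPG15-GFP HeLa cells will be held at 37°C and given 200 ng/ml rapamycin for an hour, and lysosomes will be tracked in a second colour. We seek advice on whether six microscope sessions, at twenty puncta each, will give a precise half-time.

**Review.** Lysosomes drifting out of the bleached spot would be the usual objection, but the tracking channel answers it.

The session count rests on equating an enzyme that is inhibited with one that has been sent away. Yet something nonfunctional that remains in position can interfere where its absence would be harmless. The enzyme DTX2 tolerates deletion of its recognition domains but is impaired by point mutations in them, possibly through obstruction.

Here the potential obstacle is mTORC1, which starvation removes from lysosomes and rapamycin detains there. The sessions would yield few puncta, and any survivors could not be taken to represent starvation.

Within an hour in these cells, mTOR inhibitors send AP-5/SPG11/SPG15 into the cytosol, leaving lysosomes with less than in fed controls, possibly because the retained kinase excludes it. Please substitute an hour of starvation, which increases recruitment, and image in starvation medium. First stain fed, starved and rapamycin-treated coverslips for mTOR, GFP and LAMP1. Then use one trial session with starved cells to decide how many more to book.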